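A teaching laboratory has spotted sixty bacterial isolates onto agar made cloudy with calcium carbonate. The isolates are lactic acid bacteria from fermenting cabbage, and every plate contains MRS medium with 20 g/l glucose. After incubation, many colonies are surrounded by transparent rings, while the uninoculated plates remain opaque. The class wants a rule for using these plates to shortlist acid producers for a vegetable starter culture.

The rule follows from how a ring forms. Cells ferment glucose to lactic acid, which diffuses outward and reacts with the suspended carbonate. Converting one mole of carbonate to calcium lactate, water and carbon dioxide takes two moles of acid. The agar turns transparent wherever enough acid has arrived to consume the particles.

A ring is therefore a useful signal provided that the medium supports the activity being sought. That condition can fail for Streptomyces from carbon-poor caves, whose clearing on minimal agar can be suppressed by glucose, so they need a sugar-free plate. These isolates, however, are lactic acid bacteria from cabbage. Sugar is the raw material for the very acid the class wants, and the usual glucose plate is appropriate.

It remains to allow for the space the colony occupies:

Ring width = (clear zone diameter − colony diameter) / 2.

Measure at the same incubation time on plates of equal depth, and shortlist isolates with wide rings. Since width also depends on growth and diffusion, confirm the choices by following pH in cabbage juice.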